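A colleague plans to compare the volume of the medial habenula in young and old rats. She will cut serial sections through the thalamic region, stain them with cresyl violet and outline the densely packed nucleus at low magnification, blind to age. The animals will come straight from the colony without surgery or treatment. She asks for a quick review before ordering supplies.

Cresyl violet becomes a concern when tracing the diffuse edge of an NMDA lesion in the midline thalamus. There it gives about half the volume obtained with the neuronal marker NeuN, although labs disagree enough that anyone measuring lesions should compare the stains themselves. Her rats are untreated, and the intact medial habenula has a crisp outline that either stain will show. There is also no infusion to screen by MRI. She should proceed with cresyl violet, multiplying the summed areas by the distance between sampled sections.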